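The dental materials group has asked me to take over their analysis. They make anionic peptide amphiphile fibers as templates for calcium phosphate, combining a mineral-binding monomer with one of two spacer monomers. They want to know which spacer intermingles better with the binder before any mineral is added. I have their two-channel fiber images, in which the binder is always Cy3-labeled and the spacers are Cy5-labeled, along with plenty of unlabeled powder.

Would these images give the same answer with the colors exchanged? I can't assume so. Even sparse labels far from the β-sheet region can change the mean and shape of a correlation distribution, depending on which monomer carries which. That is known for a few cationic amphiphiles, and these anionic ones need checking.

I'll request Cy5 binder and Cy3 spacers, then compare per-fiber correlations for each arrangement. A reversed order, or a shift comparable to the difference between spacers, rules out ranking by microscopy. Averaging wouldn't reliably rescue it.

The powder matters most. After finding conditions where circular dichroism near 220 nm plateaus, I'll run a composition series at fixed total concentration. Departure from the straight line joining the pure signals, beyond replicate error, suggests mixing.

Then I'll dilute equimolar and pure assemblies 100-fold into D2O, confirm they remain fibers, and measure deuteration over minutes to days, assuming the masses separate. A well-mixed spacer and binder should approach similar exchange kinetics. I'll name a preferred spacer only if the two dye-free results concur.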